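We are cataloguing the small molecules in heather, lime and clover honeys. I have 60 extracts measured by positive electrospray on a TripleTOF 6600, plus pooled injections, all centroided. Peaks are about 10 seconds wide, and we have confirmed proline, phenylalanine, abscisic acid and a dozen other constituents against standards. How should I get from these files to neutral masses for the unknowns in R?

Use XCMS and CAMERA, and above all begin with centWave's prefilter switched off. Its default, `c(3, 100)`, rejects traces without three scans reaching an intensity of 100. On centroided TripleTOF files, that can remove most adducts and fragments while leaving most protonated ions. Your compounds seem present, yet CAMERA lacks the two related ions it needs for each mass. Lowering `snthresh` cannot help, since the prefilter acts earlier.

1. Build a checklist from your confirmed constituents, covering weak, strong, late and especially early peaks. Record their co-eluting adducts and fragments from raw spectra.
2. Pick peaks with `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`. That width suits your peaks. Allow for slower processing and perhaps two to three times as many features.
3. Vary the prefilter and `snthresh`, adopting the strictest values that retain the checklist ions. Expect little from tuning mass tolerance or width, and avoid optimizers that ignore the prefilter.
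4. Apply `groupFWHM`, then annotate with and without `groupCorr`. Lower the correlation cutoff if known partners separate, because true adducts can have shifted or differently shaped peaks.
5. Count correct masses among your knowns. Trace each failure to a companion that was undetected, grouped elsewhere or absent from the adduct rules.
6. Retain unannotated features as tentative [M+H]+. Both findMAIN and mzAdan accept lone ions, although they leave more candidates to verify.
7. Overlay extracted ion chromatograms to expose neighbors posing as related ions. Examine unusual mass errors too, as [M+Ca-H]+ sits only about 9 mDa below [M+K]+.

This advice rests on limited evidence from other sample types and does not establish false discovery rates or quantitative precision. The default may be harmless if your software reports larger intensities, so process a honey pool both ways.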